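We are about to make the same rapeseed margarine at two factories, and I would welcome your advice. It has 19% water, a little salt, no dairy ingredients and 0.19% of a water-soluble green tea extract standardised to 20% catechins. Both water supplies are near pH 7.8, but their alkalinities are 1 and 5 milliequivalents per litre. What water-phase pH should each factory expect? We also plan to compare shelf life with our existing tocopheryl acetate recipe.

Dissolve your actual lot of extract in each factory's water and measure the pH before setting any limits. Use 10 g/L, which is your dose of 1.9 g/kg divided by the water fraction of 0.19.

This matters because the powder can be much more acidic than its label implies. Working from catechins, whose pKa values are near 8, would suggest pH 6 to 7. Yet four fifths of the product is other material, and suppliers have reason to include acid because catechins last best around pH 4 or lower. Overlooking that can put you two or more units too high.

While arranging the samples, request the supplier's details on acidulants, carriers and solution pH. For planning, allow for roughly pH 4.3 at the low-alkalinity factory. The other factory could see a much smaller drop. The evidence covers only one commercial extract, and its acidification has not been verified, so let your own readings overrule this estimate. A little salt should make almost no difference.

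Next, make a 10 g/L solution in distilled water. If it reads below pH 4.5, titrate 100 mL to 4.5 with 0.1 M sodium hydroxide. Each millilitre used represents 1 milliequivalent per litre. More than 5 mL predicts a pH below 4.5 at both factories, while between 1 and 5 mL predicts it only at the first. If it takes less than 1 mL, or starts above 4.5, expect both to be higher.

Once you have product from each line, melt it at 80 °C until the phases part. Draw off the water, cool it to room temperature and measure it beside water from an extract-free batch.

For shelf life, add a tea-free control acidified to the tea recipe's pH at each site. Tocopheryl acetate leaves the pH essentially unchanged, so your recipes may differ in acidity, which influences both metal solubility and catechin stability.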